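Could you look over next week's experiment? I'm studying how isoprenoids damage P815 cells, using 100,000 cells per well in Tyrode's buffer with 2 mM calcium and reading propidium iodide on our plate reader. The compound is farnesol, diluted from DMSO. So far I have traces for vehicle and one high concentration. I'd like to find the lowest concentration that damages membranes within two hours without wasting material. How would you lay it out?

Keep your Tyrode's buffer and dose straight into it. I would suggest otherwise for farnesyl pyrophosphate, which needs calcium to kill but can also precipitate with it. With that lipid, you save material by allowing 10 minutes in calcium-free saline before adding 2 mM CaCl₂. Your compound is farnesol, an uncharged alcohol with no pyrophosphate group to form a calcium salt, so that reason for delaying calcium is absent.

Here is how I would run it.

1. Wash the cells and suspend them in complete Tyrode's with about 2.5 µg/mL propidium iodide. Dispense your usual number in 80 µL, with three wells per condition.
2. Make a twofold farnesol series in DMSO, working down from your current concentration. Just before use, dilute each into Tyrode's at five times its final strength and mix well. Keep final DMSO equal everywhere, preferably at or below 0.5%.
3. Reserve wells for vehicle, cell-free blanks and detergent-treated cells. These give you spontaneous death, background and the maximum signal.
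4. Let the plate reach the reading temperature, then collect a baseline near 531 nm excitation and 632 nm emission.
5. Add 20 µL of each dilution and mix. Start the clock with this addition.
6. Read every minute or two for your two-hour window. Subtract the blanks and express each trace relative to its own starting value.
7. Find the lowest concentration that clearly separates from vehicle, then repeat on another day with finer spacing around it.

Farnesol is oily, so check your strongest dilutions for droplets, as you would with any hydrophobic compound. Removing calcium would not cure those. If they appear, dose those wells directly from DMSO with prompt mixing. Report the threshold together with the cell density and exposure time, since both can affect it.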